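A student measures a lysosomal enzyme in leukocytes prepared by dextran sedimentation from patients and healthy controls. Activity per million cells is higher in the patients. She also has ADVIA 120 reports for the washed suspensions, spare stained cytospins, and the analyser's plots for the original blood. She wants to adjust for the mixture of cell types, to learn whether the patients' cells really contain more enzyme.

Question 1. Can she adjust using the suspensions' automated percentages?

No. Isolation causes neutrophils to release myeloperoxidase, the enzyme by which this analyser recognises them, and some are then scored as monocytes. Monocytes and granulocytes differ in lysosomal activity, and both exceed lymphocytes, so wrong fractions distort the adjustment. This could create or conceal a group difference.

Question 2. Which numbers should she use?

She should divide activity by the leukocyte number from the unaffected baso channel, and adjust using fractions counted on the cytospins. Protein is a poor denominator because residual red cells provide most of it. If the conclusion hinges on small monocyte differences, she needs lineage-marker flow cytometry on new preparations.

Question 3. How can she check that her preparations were affected?

The extent of misclassification is not established, so she should compare each suspension's plots with those of its original blood. Neutrophils shifted leftward in the peroxidase plot, with an unchanged baso pattern, indicate degranulation. In that case some lysosomal enzyme has probably escaped as well.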